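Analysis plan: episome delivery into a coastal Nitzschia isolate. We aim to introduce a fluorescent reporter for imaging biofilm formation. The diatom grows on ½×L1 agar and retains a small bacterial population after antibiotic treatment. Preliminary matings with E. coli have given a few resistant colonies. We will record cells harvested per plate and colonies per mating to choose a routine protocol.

Most people would first harvest more mineral agar plates, which supplies more recipients without making them any better at yielding exconjugants. In Phaeodactylum tricornutum, pre-growth on ½×L1 with 5% LB approximately doubles both the harvest and the exconjugants per cell, even with a few resident bacteria. Our isolate's bacteria therefore do not rule out LB. However, support is limited to one strain of that species, so we must test it in Nitzschia.

We will seed three independent cultures equally onto ½×L1 with and without 5% LB. After four days, we will count diatoms and inspect for bacterial overgrowth. If bacteria are abundant, we will reduce them and restart. Suspensions will be matched for diatom density and share the same donor batch, mating agar, recovery and selection. Each will have a no-donor control.

For every culture, we will report two ratios of supplemented to plain medium: diatoms harvested per plate, and verified exconjugants per diatom mated. This separates better growth from better conjugation. We will adopt LB if either improves consistently without harming the other.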